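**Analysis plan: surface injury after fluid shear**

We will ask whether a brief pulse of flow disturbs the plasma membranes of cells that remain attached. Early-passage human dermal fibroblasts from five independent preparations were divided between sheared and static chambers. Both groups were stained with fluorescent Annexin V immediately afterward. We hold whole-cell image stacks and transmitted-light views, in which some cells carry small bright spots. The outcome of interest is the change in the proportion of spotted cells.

Spots arise where phosphatidylserine, normally confined to the inner membrane leaflet, becomes accessible to Annexin V, as happens around wounds. In budding yeast, the lipid can also be exposed at scars left by normal division, so a chitin stain is needed to exclude patches on scar rings. Our cells are human fibroblasts, which form no such scars. We will therefore count spots at any surface position and make the standard comparison with controls.

1. An analyst who does not know the chamber assignments will outline cells in the transmitted-light views. Cells cut off by the image border will be omitted.
2. We will fix the minimum spot size and brightness above local background before revealing the assignments. The same settings will apply to both groups.
3. Each cell will be examined through its entire stack and classed as unstained, spotted, or uniformly stained or lysed. The last class will be reported separately because it may reflect cell death.
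4. For each chamber, the outcome will be 100 × (cells with one or more discrete surface spots) / (all cells classified).
5. We will calculate the sheared minus static difference within each preparation and report the five differences, their mean, and a 95% confidence interval. The preparation will be the unit of replication.
6. We will present the static values alongside those differences. Replicatively senescent fibroblasts can show spots without deliberate wounding, but such cells should be uncommon at early passage, and the paired chambers share a passage history.
7. We will compare attached cells per field between groups, so that readers can judge whether flow removed part of the population.

A reproducible increase will be read as evidence that shear causes local phosphatidylserine exposure, consistent with membrane injury. The estimate will describe attached cells at the time of staining and will not be treated as a total of all cells ever wounded.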